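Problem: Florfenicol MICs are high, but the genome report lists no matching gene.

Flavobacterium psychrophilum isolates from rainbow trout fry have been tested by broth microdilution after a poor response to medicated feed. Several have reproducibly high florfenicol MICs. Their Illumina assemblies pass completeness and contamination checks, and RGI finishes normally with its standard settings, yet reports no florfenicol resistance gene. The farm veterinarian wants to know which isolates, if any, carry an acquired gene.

Rerun every assembly with `rgi main --include_loose`, and judge the hits by identity and coverage. Standard output contains only Perfect and Strict hits. The bitscore needed for Strict is set for each gene, and it can be so demanding that a full-length floR with 99% protein identity is classed as Loose and omitted. Resequencing will not fix that.

Work through the new output as follows.

1. Filter protein homolog hits in all three categories. Start with at least 80% identity and 80–120% of reference length, and confirm that most of the reference is aligned. Even Strict hits can have low identity. Do not substitute `--include_nudge`, which promotes Loose hits at 95% identity or above regardless of length.
2. Check these unvalidated thresholds by sorting on identity. Expect many weak matches, and look for a gap separating them from convincing ones. Examine anything intermediate, along with hits whose `Best_Hit_Bitscore` narrowly misses `Pass_Bitscore`.
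3. Run ResFinder on the whole collection, keeping imperfect matches.
4. Call a gene present when it is intact and both programs support it. Where they disagree, align the region directly to the reference. Neighboring mobility genes and GC content unlike the rest of the genome support acquisition.
5. Compare the calls with the MICs. If resistance remains unexplained, search the annotation and accessory genes, and list any candidates separately. Resistance can occur without floR, and floR without resistance, so a match does not prove function. Point mutations require their own analysis.
6. Record negatives as "not detected," with software versions, database versions and thresholds.

The evidence for this failure is narrow, and its frequency is unknown. Cutoffs and defaults can also change between releases, so put a known carrier of the variant through your pipeline if one is available.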